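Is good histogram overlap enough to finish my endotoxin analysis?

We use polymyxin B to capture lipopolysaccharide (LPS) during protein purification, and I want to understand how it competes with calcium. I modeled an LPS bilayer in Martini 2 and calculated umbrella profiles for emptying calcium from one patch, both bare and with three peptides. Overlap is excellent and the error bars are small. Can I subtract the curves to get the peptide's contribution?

First check whether any windows froze. Calcium-poor Martini 2 LPS can lock up with its ions and water. Polymyxins can bring that on with less calcium removed, so your subtraction could have the wrong sign.

In each window, map time-averaged calcium, core and headgroup-water densities separately over matching intervals, and measure lipid A phosphate positional fluctuations. Flag crisp spots accompanied by reduced motion relative to unbiased, bare LPS. Interpret only ranges unflagged in both systems, and call the effects inseparable if none remain. Evidence across compositions is thin, so cross-check with all-atom runs.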